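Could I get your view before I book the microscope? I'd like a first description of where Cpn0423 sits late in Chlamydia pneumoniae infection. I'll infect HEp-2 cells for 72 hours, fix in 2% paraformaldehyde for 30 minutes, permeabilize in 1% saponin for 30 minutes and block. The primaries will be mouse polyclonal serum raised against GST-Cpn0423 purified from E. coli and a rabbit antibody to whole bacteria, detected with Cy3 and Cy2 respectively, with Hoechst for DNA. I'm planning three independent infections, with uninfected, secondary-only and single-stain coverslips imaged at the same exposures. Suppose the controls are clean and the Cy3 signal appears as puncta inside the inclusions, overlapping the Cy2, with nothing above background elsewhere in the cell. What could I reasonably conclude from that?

Let's follow a molecule of Cpn0423. At 72 hours it has been made inside a bacterium, and has either stayed there or been exported. Over the first minutes of fixation it is crosslinked to its neighbours. Saponin then opens the cholesterol-containing host and inclusion membranes, and we keep some in the antibody buffers because that opening is reversible. Protein attached to bacteria should stay put. A sparse soluble pool could wash out or fall below detection, which limits what we can say about absence but would hardly create puncta on the organisms.

Now the antiserum arrives. Could it be binding CPAF, the secreted chlamydial protease? That signal would depend on infection, so uninfected coverslips would miss it. But late in infection, with this fixation, we would expect appreciable CPAF recognition to stain the host cytosol, and our cytosol is dark. The mice were also immunised with protein from E. coli, which supplies no CPAF. That explanation fits poorly.

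Could antibodies against GST or trace E. coli proteins bind something conserved in the bacteria? That is possible, but they would have to dominate the response to the intended antigen at our working dilution. With a purified immunogen, that is the less likely reading. Before making a definitive claim, we would check that preabsorption with GST-Cpn0423 removes the signal while similarly prepared GST does not. Our single stains already deal with bleed-through.

So go ahead and book the microscope. We could reasonably conclude that, at 72 hours, Cpn0423 immunoreactivity lies within the inclusions, associated with the bacteria, with none detectable elsewhere in the host cell. That is a sound first description. It does not distinguish the bacterial interior from its surface, or exclude secretion at low levels or earlier times.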